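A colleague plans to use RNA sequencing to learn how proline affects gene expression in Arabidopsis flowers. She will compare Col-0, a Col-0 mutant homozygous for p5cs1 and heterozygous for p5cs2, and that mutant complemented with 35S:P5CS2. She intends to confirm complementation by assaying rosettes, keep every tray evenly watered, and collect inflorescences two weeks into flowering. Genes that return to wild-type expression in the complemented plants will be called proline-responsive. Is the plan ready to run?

The growing conditions need to change first. With normal watering, this mutant has low inflorescence proline even when it carries 35S:P5CS2. The rosette assay will not protect her, because expression and proline can be high early and then drop. She would be comparing two sets of proline-poor flowers and could wrongly conclude that few genes respond. Mild salt brings the transgenic inflorescences back to about the level of unstressed wild type.

Why should that happen? Most likely the transgene is silenced around flowering and salt relieves the silencing, although salt could instead change proline metabolism or transport on top of leftover transgene activity. She does not have to settle this, because the treatment provides the material she needs in either case.

I recommend these steps:

1. Keep the transgenic lines, including any with low floral proline on plain water, and genotype the plants to identify p5cs2 heterozygotes.
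2. Begin watering with 100 mM NaCl when flowering starts, and repeat twice a week through the final collection.
3. Put wild-type and untransformed mutant plants on that same schedule. Salt alters the expression of many genes, so these controls are essential. Keep some extra wild type on plain water as the unstressed proline reference.
4. Harvest replicate inflorescences at the same stage, time of day and interval after watering. Divide each ground sample between RNA extraction and a proline assay.
5. Make treated transgenic versus treated untransformed mutant the main comparison, and use treated wild type to judge whether expression has returned to normal.

She should also expect about half the pollen in the transgenic flowers to stay defective. Salt does not evidently aggravate that defect, but restoring floral proline does not cure it, so pollen transcripts that remain low should not automatically be classed as unresponsive to proline.

With salt watering added for all three genotypes, I would approve the sequencing.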